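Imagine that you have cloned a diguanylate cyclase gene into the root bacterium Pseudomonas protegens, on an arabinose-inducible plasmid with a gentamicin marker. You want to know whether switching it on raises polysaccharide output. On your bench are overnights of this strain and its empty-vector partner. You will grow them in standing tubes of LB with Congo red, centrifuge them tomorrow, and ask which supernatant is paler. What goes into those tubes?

Most of us would add gentamicin by habit, yet it can precipitate this dye, probably by pairing with its negative charges. The centrifuge then collects precipitated and bound dye together, so paleness no longer tells you about polysaccharide alone. Subtracting a sterile tube will not restore the lost dye, and cells may shift how much is lost.

So select overnight, then pellet and resuspend in plain LB. Your tubes get equal inocula, LB, arabinose and 40 µg/mL Congo red. Neither they nor any of your control tubes get gentamicin.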